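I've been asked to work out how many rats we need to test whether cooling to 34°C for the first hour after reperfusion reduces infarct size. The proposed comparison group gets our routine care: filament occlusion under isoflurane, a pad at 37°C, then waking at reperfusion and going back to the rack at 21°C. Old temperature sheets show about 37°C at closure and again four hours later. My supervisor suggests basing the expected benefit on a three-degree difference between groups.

I can't assume those three degrees. Isoflurane clears quickly, but thermoregulation lags, so our controls could reach about 34.5°C around 45 minutes after waking, unseen on those sheets. Nor can I rely on stroke fever to cancel that. The contrast could largely disappear, leaving us underpowered. The dip's size is uncertain in stroke animals, so I'll pilot with loggers sampling every five minutes. I'll put control cages half over a 37°C mat for six hours, verify normothermia, and base the expected benefit and sample size on the temperature gap we actually achieve.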